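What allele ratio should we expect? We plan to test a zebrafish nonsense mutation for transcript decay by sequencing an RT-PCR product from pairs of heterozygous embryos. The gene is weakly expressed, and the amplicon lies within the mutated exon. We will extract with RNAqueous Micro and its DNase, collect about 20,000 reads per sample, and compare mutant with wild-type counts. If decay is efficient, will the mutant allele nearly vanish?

Best answer: Sampling noise is the usual concern with allele counts, but 20,000 reads is ample to resolve a large imbalance.

Look instead at what else can enter the count. When a purification lets through material that the assay cannot distinguish from its target, the measured ratio is pulled toward the contaminant's own ratio, however deeply you measure.

A heterozygote's genomic DNA carries the two alleles equally, and your amplicon is identical in DNA and cDNA. The mutant fraction would therefore be drawn toward one half. With a weakly expressed gene, efficient decay could look partial, and you might conclude that much of the transcript escapes. How far it shifts can't be predicted without measuring the DNA.

Don't count on the bundled enzyme to prevent this. From two embryos, RNAqueous Micro retains DNA after its DNase, and a further digest doesn't eliminate it. RNeasy Plus Micro leaves very little using its gDNA Eliminator column alone. The difference has no established explanation, and the supporting evidence is slim.

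Extract with RNeasy, and before sequencing, run qPCR on 2 ng of each RNA without reverse transcription. Include no-template controls, an ordinary gene whose primers amplify genomic DNA, and a multicopy repeat, whose many copies reveal residue when the gene shows none. A weak signal from the repeat alone indicates a trace. If the gene amplifies as well, treat with a heat-labile double-strand-specific DNase and rerun both assays before making cDNA.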